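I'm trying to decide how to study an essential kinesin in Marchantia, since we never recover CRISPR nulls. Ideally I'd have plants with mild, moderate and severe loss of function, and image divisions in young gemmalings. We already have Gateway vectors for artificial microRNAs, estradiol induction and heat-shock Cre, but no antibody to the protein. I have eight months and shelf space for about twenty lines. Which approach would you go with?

I'd use estradiol-inducible artificial microRNAs. You can maintain healthy plants uninduced, then compare different severities in clonal gemmae. Constitutive knockdown would select against the severe lines you want.

Make two amiRNAs against separate regions outside the conserved motor domain, and transform them into a tubulin reporter background if you have one. Screen about fifteen transformants each on 5 µM estradiol, using gemmae to avoid chimeras and discarding as you go. Keep three per amiRNA plus two control lines, which should take three to four months.

Then try 0, 10 nM, 100 nM, 1 µM and 5 µM with matched DMSO. The response can be steep, so use weak and strong lines to fill out the series. Image near the notch after one, two and three days, since existing protein takes time to disappear and the earliest divisions may look normal.

You can manage without an antibody. Measure knockdown by RT-qPCR across the target site, and establish specificity through agreement between the amiRNAs and rescue with a resistant copy. Start building that rescue now, ideally with a fluorescent tag.

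If even your best lines are mild, switch to heat-shock Cre excision of a floxed rescuing copy in a CRISPR null. That gives true null cells but no graded series, and you'd need to clone it in parallel to finish within eight months.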